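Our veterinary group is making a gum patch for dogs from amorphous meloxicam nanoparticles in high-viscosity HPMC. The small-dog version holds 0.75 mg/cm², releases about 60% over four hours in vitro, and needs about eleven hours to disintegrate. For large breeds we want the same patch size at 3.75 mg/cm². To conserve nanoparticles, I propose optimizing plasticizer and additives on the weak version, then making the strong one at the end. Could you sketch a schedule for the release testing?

Spend your first nanoparticles on the strong patch. Formulations that look alike when lightly loaded can differ tenfold when heavily loaded, and your large-breed patch might even release less meloxicam than the small one. The suspected reason is that amorphous drug dissolves into a gel it cannot leave quickly, becomes supersaturated and comes out of solution there. Support for this is limited and may not extend to meloxicam, so check directly.

1. In week one, cast 3.75 mg/cm² patches in HPMC, pregelatinized starch and hydroxypropyl starch. Include your small-dog patch as the reference. Measure content, time to complete disintegration and release in enough medium to dissolve the full dose comfortably. Make the assay sensitive to 1% release.

2. In week two, compare cumulative mass per area as well as percentage. If the strong HPMC patch stalls or falls below the reference, analyze its residue for drug and crystallinity. Move to whichever faster-disintegrating matrix releases well, since no disintegration cutoff is established.

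3. Only then tune plasticizer and additives, which are unlikely to reverse such a collapse. Finish by checking intermediate strengths, content uniformity and crystallization during storage.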